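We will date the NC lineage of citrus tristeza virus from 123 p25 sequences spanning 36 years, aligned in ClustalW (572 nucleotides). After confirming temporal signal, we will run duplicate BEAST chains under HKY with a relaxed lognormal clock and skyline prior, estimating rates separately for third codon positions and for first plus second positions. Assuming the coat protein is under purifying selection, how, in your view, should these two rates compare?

The natural expectation is that third codon positions will evolve faster than first and second positions combined. Most third-position changes are synonymous, whereas all second-position changes and most first-position changes alter the amino acid. Purifying selection on the coat protein removes many of those replacements, leaving substitutions concentrated at third positions.

Recombination is the thing that might upset this, since citrus tristeza virus recombines readily in mixed infections and BEAST will fit one tree to all 572 nucleotides. If parts of the fragment had different ancestries, the model would explain the conflict with extra substitutions, which could bias absolute rates and node ages. To erase or reverse the comparison, however, it would have to inflate the first and second positions far more than the third. The positions are interleaved, so any exchanged tract carries all three together, and both partitions share the same tree and sampling dates. The differences carried in such a tract have also already been filtered by selection and lie mostly at third positions. Recombination could therefore bear on the lineage's date, but it offers no plausible way to flip these two rates.

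The expectation holds. The third-position rate should be clearly higher, probably severalfold as a rough estimate. Expressed as relative rates with a site-weighted mean of one, third positions should lie well above one and first plus second positions below it, in both chains.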